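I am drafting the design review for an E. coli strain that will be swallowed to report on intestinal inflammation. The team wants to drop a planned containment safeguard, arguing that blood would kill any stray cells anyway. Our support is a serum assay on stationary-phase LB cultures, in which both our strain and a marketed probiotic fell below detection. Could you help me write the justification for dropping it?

Keep the safeguard for now, because your data describe only LB-grown cells. Even an established probiotic can switch from dying in serum to multiplying in it when grown in glucose minimal medium. Neither your comparator nor reaching stationary phase rules this out.

First, grow the final strain in LB and in M9 with 0.4% glucose, using washed starters and no iron, yeast extract or casamino acids. Verify sensitive and resistant controls in both media. Mix washed cells at about 10⁶ CFU/mL with nine volumes of normal or heat-inactivated serum, and count at zero, one and three hours on several days.

Next, if feasible, colonize germ-free mice with the strain for five days and assay bacteria washed directly from fresh feces. Regrowing them may erase their gut-adapted state. Such cells tend to resemble minimal-medium cultures, though the evidence is narrow.

Finally, report CFU(t)/CFU(0) for every condition and argue from the highest value in normal serum. If it is near or above one, the team's argument fails. If every condition shows killing, cite that as one piece of safety evidence.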